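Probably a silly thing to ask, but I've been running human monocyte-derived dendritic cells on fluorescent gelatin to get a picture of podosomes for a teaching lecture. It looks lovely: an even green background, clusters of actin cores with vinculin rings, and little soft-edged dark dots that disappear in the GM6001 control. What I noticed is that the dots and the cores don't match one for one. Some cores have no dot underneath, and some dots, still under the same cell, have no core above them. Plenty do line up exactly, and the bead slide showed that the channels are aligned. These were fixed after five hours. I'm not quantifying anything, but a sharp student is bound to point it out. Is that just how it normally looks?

Yes, that's how it normally looks. The actin shows where podosomes were at the moment of fixation, whereas the gelatin records all the degradation over five hours. Individual podosomes typically last only a few minutes, so many generations have come and gone under each cell.

That gives you three things to point out:

1. A core over a dot is a podosome at a site that has been degraded, and it may well still be working there.
2. A core without a dot probably hasn't removed enough gelatin to show yet, or isn't degrading at all, since podosomes also serve in adhesion and mechanosensing.
3. A dot without a core most likely marks where a podosome has since disassembled. The hole stays, even though the cell is still sitting over it.

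Your controls already cover the sensible objections. Loss of the dots with GM6001 shows that they depend on metalloproteinase activity, and the beads rule out a channel offset. There's no need to repeat anything.

For the lecture, I'd show the actin and gelatin separately in greyscale beside the merge, because dark dots are easily hidden under bright cores. Add an enlarged inset with one example of each case, and put the GM6001 image alongside at the same display settings. You could then ask the students why the patterns differ before anyone raises it. When they've had a go, tell them that the actin shows where the feet are now, and the gelatin shows the footprints.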